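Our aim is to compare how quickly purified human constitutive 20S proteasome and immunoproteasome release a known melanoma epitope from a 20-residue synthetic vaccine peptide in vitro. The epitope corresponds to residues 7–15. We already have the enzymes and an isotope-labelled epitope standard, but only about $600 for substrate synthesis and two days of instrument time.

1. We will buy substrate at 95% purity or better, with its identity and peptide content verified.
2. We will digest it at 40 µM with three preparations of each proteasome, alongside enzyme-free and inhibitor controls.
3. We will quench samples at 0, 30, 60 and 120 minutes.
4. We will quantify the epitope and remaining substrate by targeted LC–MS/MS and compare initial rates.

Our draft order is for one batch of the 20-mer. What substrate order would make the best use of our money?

A 20-residue peptide weighs roughly 2.2 kDa, so a 100 µL digest at 40 µM uses about 9 µg. Even a hundred such reactions would consume less than a milligram. Quantity is hardly limiting, and I am mainly weighing whether the money should buy a second synthesis, extra purity or additional sequences.

My first concern would be free epitope in the substrate, because a small contaminant could rival the amount released early in digestion. The zero-time samples would reveal that directly, however, and the rate comes from the increase above that baseline. The enzyme-free and inhibitor controls likewise address breakdown that is unrelated to proteasome activity.

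Shortened synthesis products are a subtler possibility. Releasing residues 7 to 15 takes two cuts, whereas a contaminant already ending at one epitope boundary needs only one. But at 95% purity or better, any one such species should be scarce, and most deletions within the epitope would give products that the targeted assay excludes by mass. Both enzyme types also receive the same material. That does not guarantee that every impurity effect cancels, but I see nothing here to suggest one large enough to overturn a clear difference.

A second batch would test that small residual risk while doubling the digests. Six enzyme preparations at four times already make 24 injections before controls, calibration and blanks, so two days of instrument time would become tight. The replication that matters most is across enzyme preparations, and the outline has it. Shorter precursors could help explain which cut limits release, but the aim is to compare overall release from the vaccine peptide itself. The labelled standard is already available, and verified peptide content takes care of the starting concentration.

I am fairly confident that the draft order is right. I would buy one batch of the 20-mer, around 2 to 5 mg, at the stated purity with identity and peptide content verified, and run the comparison as outlined.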